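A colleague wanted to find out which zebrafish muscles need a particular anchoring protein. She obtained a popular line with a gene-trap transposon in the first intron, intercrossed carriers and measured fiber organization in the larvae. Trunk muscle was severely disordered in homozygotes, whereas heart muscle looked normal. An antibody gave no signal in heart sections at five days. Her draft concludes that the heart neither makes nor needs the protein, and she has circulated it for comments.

The draft supports only the statement that no heart defect was detected with this allele. An intronic trap leaves coding exons in place, so transcripts that skip the cassette may provide enough protein for the heart. Severe trunk damage could simply mean that trunk muscle is more sensitive.

The essential addition is a heritable deletion. She should remove the coding region, outcross carriers onto the trap's background, intercross them and confirm protein loss by western blot with a validated antibody. She should then measure both muscles in deletion and trap homozygotes at the same age, with wild-type siblings and a separate heterozygote group.

A heart defect unique to the deletion would point to a shared requirement. Residual function would still be an inference until she assayed correctly spliced transcript and full-length protein in the trap. If the alleles agree, the trap is adequate for these readouts.

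The expression claim also needs rechecking, because sections at one age can miss transient or localized protein. She should image whole cells carrying a tagged allele across development.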